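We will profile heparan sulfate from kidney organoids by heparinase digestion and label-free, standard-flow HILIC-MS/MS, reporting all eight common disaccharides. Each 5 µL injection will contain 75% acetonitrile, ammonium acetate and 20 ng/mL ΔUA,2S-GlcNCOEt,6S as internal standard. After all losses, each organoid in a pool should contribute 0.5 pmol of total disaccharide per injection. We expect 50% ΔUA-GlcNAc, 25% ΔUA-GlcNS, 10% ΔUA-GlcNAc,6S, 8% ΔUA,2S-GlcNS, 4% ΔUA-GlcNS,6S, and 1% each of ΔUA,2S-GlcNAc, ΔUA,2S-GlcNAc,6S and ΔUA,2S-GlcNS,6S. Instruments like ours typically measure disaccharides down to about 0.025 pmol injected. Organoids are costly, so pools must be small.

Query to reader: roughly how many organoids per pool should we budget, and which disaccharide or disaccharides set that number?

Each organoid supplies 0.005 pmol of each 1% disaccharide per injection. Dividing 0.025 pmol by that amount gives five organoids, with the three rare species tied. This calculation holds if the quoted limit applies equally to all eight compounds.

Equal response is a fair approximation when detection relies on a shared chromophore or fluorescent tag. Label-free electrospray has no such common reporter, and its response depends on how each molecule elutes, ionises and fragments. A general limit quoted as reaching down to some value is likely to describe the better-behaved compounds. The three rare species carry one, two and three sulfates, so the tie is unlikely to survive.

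As each compound elutes, the instrument counts every ion that passes its precursor and fragment windows, whatever its origin. A limit can therefore worsen through added background as well as through lost signal. Sulfate loss might weaken the trisulfated species, but what else enters the source with each injection? There is about 0.18 pmol of internal standard, seven times the nominal limit, and it is just one methylene larger than the rare ΔUA,2S-GlcNAc,6S. Any contaminant or product of it that registers as that analyte would set a floor.

Structures alone cannot rank these two effects. Experimental evidence, though limited, suggests that the trisulfated species holds up near the quoted limit, whereas the standard's acetyl relative can need roughly ten times more material to clear the background. How that background arises is unknown, and it may vary between lots and instruments.

Plan on about 50 organoids per pool, with ΔUA,2S-GlcNAc,6S the likely limiting species through interference from the internal standard. Measure its channel in a blank containing only the standard before committing organoids, since a clean result could justify fewer.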